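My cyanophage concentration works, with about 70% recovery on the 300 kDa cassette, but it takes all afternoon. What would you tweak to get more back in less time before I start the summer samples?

A 70% recovery is already good, so I would aim mainly for speed. The surest gain is more membrane area: a second cassette should nearly halve filtration time, provided your pump can maintain the crossflow through both.

Then try these in order:

1. Clarify well, since summer biomass will foul the membrane faster. Use glass fibre followed by a high-capacity 0.45 µm PES capsule, and check titres across them, as large cyanophages can be lost here.
2. At the recommended crossflow, raise transmembrane pressure in steps from about 0.3 bar, and stay just below where permeate flow levels off. Pushing harder only adds fouling.
3. Before harvesting, close the permeate and recirculate gently for five to ten minutes. Drain, rinse with one or two hold-up volumes, and pool. This is your likeliest recovery gain.
4. Clean immediately and track water flux, cleaning again if it is below about 80% of the original.

Keep the 300 kDa cutoff, as a looser one risks losing smaller phages. Trial the changes on one split sample, and process less water if your assays allow it.

For many samples destined only for qPCR or sequencing, iron chloride flocculation at 1 mg of iron per litre of seawater is easier to run in parallel. Stay with the cassette when you need infectivity.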